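Skimming the hardness values, I would have said that calcium weakens the protein network in heat-set lentil gels. But calcium also thickens the mixture so that it holds air, and the softness probably comes from cavities. Gentle stiffness measurements and a look at the cut face help distinguish the explanations.

What I take from this is that a treatment can reach a score by an unintended route.

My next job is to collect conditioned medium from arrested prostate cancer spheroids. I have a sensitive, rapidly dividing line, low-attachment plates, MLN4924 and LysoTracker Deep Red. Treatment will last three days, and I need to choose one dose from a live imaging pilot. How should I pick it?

My treatment has a second route too: it changes size, and bigger objects give more summed signal. As calcium alters air content, the drug alters tissue quantity. Choosing the greatest total as the most arrested would hand me almost untreated spheroids.

Unlike bubbles, the size difference can't be removed, since it follows from arrest. I'll read total Deep Red as viability, because it labels the living rim and sinks with ATP, by half at roughly 70 nM in sensitive cells. I'll bracket that dose, stain at 20 nM for about eight hours and confirm against ATP. Then I'll pick a dose giving undersized, intact spheroids with undiminished mean intensity and little caspase activity.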